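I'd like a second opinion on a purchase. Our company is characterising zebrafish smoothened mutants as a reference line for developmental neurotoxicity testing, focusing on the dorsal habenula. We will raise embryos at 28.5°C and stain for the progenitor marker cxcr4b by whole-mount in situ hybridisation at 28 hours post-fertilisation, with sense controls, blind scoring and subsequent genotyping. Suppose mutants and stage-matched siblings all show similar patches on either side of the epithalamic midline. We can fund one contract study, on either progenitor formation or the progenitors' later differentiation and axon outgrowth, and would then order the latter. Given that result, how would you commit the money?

Could the similar patches be a technical artefact? Sense controls, blind scoring and genotyping make that unlikely. Stage matching deals with general delay. I accept that both groups have cells expressing cxcr4b there.

But are they habenular progenitors? That is less clear. The gene encodes a chemokine receptor that several moving or newly differentiating cell populations switch on temporarily. At 28 hours, habenular expression is only around its onset. The neighbouring pineal complex is further along and is already making neurons on both sides of the midline. In a whole mount, I could mistake such neighbours for early habenulae. A sense probe would not reveal that mistake.

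What do the cells do next? The habenular pool keeps dividing and supplies many more cxcr4b cells over the following day. Those cells then lose the marker as they mature. So the stain shows a changing population. Mutants could match their siblings at 28 hours because neither has yet built most of the pool.

Is that plausible for smoothened? I think so. Hedgehog from the nearby zona limitans patterns this part of the diencephalon. Losing the response could spare early neighbouring neurons while impairing the habenular precursors that follow. I can't say that it does. But your result could look the same under either explanation, so it cannot choose between the contracts. An outgrowth study would be poor value if the cells never formed.

I would hold the order for one small in-house experiment. Repeat cxcr4b at about 36 and 48 hours, alongside dbx1b for habenular progenitors and otx5 to outline the pineal complex. If mutants have a comparable habenular pool outside that outline, fund differentiation and axon outgrowth. If the pool is missing or clearly reduced, fund progenitor formation.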